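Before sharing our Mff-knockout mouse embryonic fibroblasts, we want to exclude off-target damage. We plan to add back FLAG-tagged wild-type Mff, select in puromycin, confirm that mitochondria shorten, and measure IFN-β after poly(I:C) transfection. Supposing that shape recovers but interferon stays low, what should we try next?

Your evidence that the repair worked is structural, and a structure can look right while failing a more demanding task. Microchannels cast in a water-softening polymer, for instance, copy their mould well, then lose much of their depth during soaking and sealing. Short mitochondria could likewise overstate your rescue, and lead you to discard a sound clone.

Stable wild-type Mff can fail to restore interferon, probably through excessive phosphorylation at serine 146, an AMPK site. Neither expression nor fission reveals this, so compare phosphorylated to total Mff against parental cells. Then repeat transiently, with about 1.25 µg of plasmid per well of a six-well plate and matched empty-vector controls. Stimulate about 24 hours later, and measure IFN-β mRNA after another eight.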